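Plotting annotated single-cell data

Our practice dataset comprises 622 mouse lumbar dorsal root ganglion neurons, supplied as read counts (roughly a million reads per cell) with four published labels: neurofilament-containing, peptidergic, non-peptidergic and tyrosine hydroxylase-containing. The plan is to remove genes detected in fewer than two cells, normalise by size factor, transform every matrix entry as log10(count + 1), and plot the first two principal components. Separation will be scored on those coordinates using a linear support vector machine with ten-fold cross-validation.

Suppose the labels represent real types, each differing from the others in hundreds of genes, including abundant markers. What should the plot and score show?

Principal components follow the largest sources of variance, so real types will separate in two dimensions only if their differences outrank everything else. Hundreds of differential genes provide a strong signal, but the filter also retains many thousands of patchily detected genes.

The main concern is what the transformation does to their zeros. A million reads from one cell largely resample an amplified pool of relatively few captured molecules. A transcript that was captured can yield tens or hundreds of reads, whereas the same transcript missed in another cell yields none. After log10(count + 1), zero versus 100 is a gap of about two units, as large as a hundredfold change in an abundant marker. Deep sequencing thus widens the gap without recovering molecules lost before amplification.

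Independent dropouts would largely average out across genes. Capture efficiency, however, varies by cell, so a poorly captured cell loses thousands of genes together. Size factors cannot correct this because a scaled zero remains zero. To compete with type, this variation need only produce modest coordinated shifts: as a rough illustration, 0.4 log units across 5,000 genes contributes more squared distance than 1.5 units across 300 markers. That is plausible for these data, and detection rate is likely to occupy much of one leading component. Four types can need three axes for their contrasts, and little more than one would remain.

The likeliest plot therefore shows elongated, partly overlapping groups rather than four clean clusters. The distinctive neurofilament neurons may stand apart while the three small-neuron classes mix. Accuracy should exceed the majority-class baseline but fall well short of perfect, at a rough guess 60–80%. Colouring cells by genes detected would check this explanation, and selecting informative genes, including further components or modelling dropout should improve separation. Overlap in this plot would not show that the labels are wrong.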